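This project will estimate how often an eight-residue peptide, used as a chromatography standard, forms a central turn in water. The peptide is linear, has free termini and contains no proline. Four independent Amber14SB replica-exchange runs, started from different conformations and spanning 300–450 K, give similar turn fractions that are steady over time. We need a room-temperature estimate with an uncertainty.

Averaging the repeats is the natural first choice, and we will do that. Agreement can mislead for small head-to-tail rings, where closure couples neighboring ψ flips and leaves every run behind the same barrier. This chain is linear, so that constraint is absent and gives no reason for hotter ladders or pooled force fields.

We will discard equilibration, calculate each run's turn fraction at 300 K, and report the mean. Its standard error will be the standard deviation of the four fractions divided by two. The estimate will be stated as conditional on our force field and solvent.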